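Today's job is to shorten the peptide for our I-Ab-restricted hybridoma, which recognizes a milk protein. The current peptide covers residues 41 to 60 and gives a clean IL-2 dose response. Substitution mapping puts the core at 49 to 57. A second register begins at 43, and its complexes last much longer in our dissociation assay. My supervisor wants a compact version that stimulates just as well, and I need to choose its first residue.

The usual cut would be at 47, or P-2, keeping the conserved backbone hydrogen bonds while stripping more of the other register's anchors. Its flaw is that 45 and 46 may support my own register. Losing such distant flanks can cost severalfold in potency and lower the plateau, and glycines only partly compensate.

My P1 is 49, so I'll start at 49 − 4 = 45 and keep both flank and core native. That already removes the rival P1 at 43. Its slow dissociation doesn't prove it was competing anyway.

I'll order 45–60, 46–60, 47–60 and a 45–60 control with glycines at 45 and 46, all with the parent's terminal chemistry. After titrating them beside the parent, I'll fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). A shorter version passes only if both EC50 and maximum hold up on repeats. If disrupting the other register improves activity, I'll take competition seriously. The support for P-4 comes mainly from one epitope on one allele, so my curves get the last word.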